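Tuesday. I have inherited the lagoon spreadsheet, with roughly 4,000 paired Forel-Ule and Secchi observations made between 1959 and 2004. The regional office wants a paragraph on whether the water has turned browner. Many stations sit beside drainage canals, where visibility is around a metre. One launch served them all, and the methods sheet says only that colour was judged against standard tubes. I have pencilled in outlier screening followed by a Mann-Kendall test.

Which tubes, though? Forel's stop at 11, and Ule's supply 12-21. If the launch originally had just Forel's, brown canal water went down as 11 or less, or as a blank. My test would call the arrival of the other tubes browning. Screening must wait too, since it could remove the rare correct early readings.

I'll pull out visits with Secchi depths up to 2 m, tuning that rough limit against years that clearly used both sets. For each year I want the maximum and the shares of blanks, elevens and higher classes. Multiplying its turbid visits by the full-scale share reaching 12 tells me how many high readings to expect. If I expect dozens and find next to none, I'll regard that year as capped without waiting for paperwork.

My series will start where high classes become regular, since one stray year could mean borrowed tubes. The capped stretch goes completely, because removing only its murky rows would leave it artificially clear. If the remainder is too short, the office gets a transparency trend instead.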